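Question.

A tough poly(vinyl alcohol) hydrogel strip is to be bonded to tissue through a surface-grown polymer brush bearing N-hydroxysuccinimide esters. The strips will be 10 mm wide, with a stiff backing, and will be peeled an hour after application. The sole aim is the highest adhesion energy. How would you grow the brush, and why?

Model answer. Stretching of the strip could distort a peel measurement, but the backing prevents that.

The natural choice is to grow plenty of polymer, which raises the question of whether performance turns down when growth goes too far. It can when the goal is avoiding fibrosis: micrometre zwitterionic brushes can increase encapsulation, probably through roughness, so those are best kept near ten units. That penalty requires an outcome governed by the body's slow reaction to the surface.

Here the outcome is the work needed to break a fresh bond, and long chains help. Micrometre brushes with these esters adhere roughly ten times as strongly as nanometre ones, probably because they dissipate more energy on breaking.

I would therefore polymerize from the surface-bound initiator, add no free initiator, grow a micrometre layer, and peel as planned.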